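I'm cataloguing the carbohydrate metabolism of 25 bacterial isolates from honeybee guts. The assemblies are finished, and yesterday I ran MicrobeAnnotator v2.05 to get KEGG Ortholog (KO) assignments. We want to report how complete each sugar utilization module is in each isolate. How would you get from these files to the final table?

Some KOfam profiles have no bit score threshold, and your program accepts even their worthless matches, inflating completeness. Look those KOs up in your release's metadata and exclude them. A hit may return if it reaches the lowest score among the sequences that built its profile. Without that check, call dependent modules unassessed.

Elsewhere, keep hits that pass. For leftover proteins, search unfiltered results for hits scoring at least half the threshold at e-values up to 1e-5, and annotate only when all name one KO. Then calculate your table.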